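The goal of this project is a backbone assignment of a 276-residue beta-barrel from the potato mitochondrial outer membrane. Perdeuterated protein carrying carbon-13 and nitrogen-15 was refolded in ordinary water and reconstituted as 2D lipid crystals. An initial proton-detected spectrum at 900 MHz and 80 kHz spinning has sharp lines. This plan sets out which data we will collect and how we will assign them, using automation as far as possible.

Backbone peaks arise when magnetization passes through carbons and on to an amide for detection. In the standard 3Ds, that amide is the only evidence that separate carbon signals belong together. Among 276 residues, coincident amides and similar carbon shifts can restrict automation to around a quarter of the sequence, even in an excellent sample. One additional linking pair can approximately double this, while later additions offer much less.

1. We will therefore allocate time for eight spectra from the first day. Six will be (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. The other two will form a complete pair.

2. We will collect (H)CANH first and use short pilot acquisitions to judge how long the less sensitive experiments need.

3. If the pilots permit, the pair will be 4D (H)COCANH and (H)(CO)CACONH, possibly sampled nonuniformly. They show CO and CA jointly for residues i and i−1, respectively, at amide i.

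4. Otherwise, it will be 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which show N(i−1) and N(i+1) at amide i. Neither option is known to be better per hour of measurement.

5. After entering the experiments in its library, we will run FLYA ten times, using 15,000 iterations, a population of 50, and tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei. Shifts must agree in eight or more runs. Coverage will include only stretches of at least two residues with two or more assigned backbone atoms apiece.

6. Since the expected yields rest on slender evidence, we will recalculate with different combinations of peak lists. A plateau will be our cue to continue manually.

7. We will trace each automated stretch through the spectra, preferably the 4Ds, and flag any that cannot be confirmed. Some gaps will probably remain, because added dimensions cannot restore signals from mobile or unexchanged sites.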